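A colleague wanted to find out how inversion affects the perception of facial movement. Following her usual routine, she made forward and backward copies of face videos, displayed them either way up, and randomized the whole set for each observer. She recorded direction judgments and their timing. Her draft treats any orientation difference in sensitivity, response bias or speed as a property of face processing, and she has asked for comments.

Data like these arise from observers who see two kinds of abnormality but have only one pair of buttons. With orientation changing from trial to trial, an upright face may attract "forward" simply by looking ordinary. The changes may also distract, delaying inverted responses by several percent. Randomization does not cancel effects that the mixing itself produces.

She can report sensitivity, since the upright advantage appears with either arrangement. Her draft should say that bias and timing differences may reflect response association and switching costs.

To interpret those measures, she needs a control with an upright block and an inverted block, separated by a pause, with each order given to half the observers. Both blocks should contain the same clips, equally often forward and backward in random sequence. She should compare criteria with each other and with zero, because a general liking for "forward" can remain.

The proposed causes are unproven, and small differences might outlast blocking. Her strongest check is to assign observers randomly to the two designs, equate trial numbers, and test whether design alters the inversion effect.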